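The first two bases of an intron are called invariant, yet changing either can leave cells with an intron-containing fluorescent reporter glowing. Consensus flanking sequence probably preserves some splicing, and numerous plasmid copies amplify the output. The general point is that damaging a function need not abolish it.

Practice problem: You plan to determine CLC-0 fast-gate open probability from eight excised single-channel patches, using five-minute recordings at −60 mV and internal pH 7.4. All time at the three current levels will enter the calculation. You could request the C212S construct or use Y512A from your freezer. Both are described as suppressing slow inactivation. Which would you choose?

Notice that a single change is serving as a complete knockout. Whatever function it spares will be present in data assumed to be free of it.

| Role | Reporter | Channel |
|---|---|---|
| Small change | One base | One residue |
| Surviving activity | Splicing | Slow closure |
| Amplifier | Probably plasmid abundance | Each closure's long duration |
| Inflated reading | Control fluorescence | Zero-current time |

Extra zero-current time would make you underestimate how much the fast gates are open.

Request C212S, which is known to be far cleaner under these conditions. Y512A shuts its slow gate roughly once each second, and some closures fall below 200 ms, where they hide in the tail of the fast events. Unlike stray fluorescence, though, most of this background can be separated by duration. If you must use Y512A, fit the fast closed-time constant and exclude every zero-current event over five times as long, about 50 ms, subtracting it from total time too.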